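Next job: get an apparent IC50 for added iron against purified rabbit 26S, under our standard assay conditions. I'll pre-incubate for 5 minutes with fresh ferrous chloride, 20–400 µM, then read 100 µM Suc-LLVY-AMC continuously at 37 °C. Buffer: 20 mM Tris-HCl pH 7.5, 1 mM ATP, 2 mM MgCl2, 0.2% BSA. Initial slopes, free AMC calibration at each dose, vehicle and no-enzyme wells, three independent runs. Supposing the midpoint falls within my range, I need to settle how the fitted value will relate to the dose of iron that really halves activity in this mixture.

Suppose your curve looked clean and the number was still wrong. One thing the vehicle wells would miss is the chloride arriving with the iron. At the top dose, that adds 0.8 mM to a buffer already holding roughly 20 mM from Tris-HCl and MgCl2. The proteasome would have to lose half its activity over a change of about 4% in chloride, whereas ordinary salt effects take tens of millimolar. You can dismiss that.

A more substantial candidate is what happens to the iron. In air at pH 7.5, ferrous iron can oxidise appreciably within minutes, and ATP and BSA will bind much of it. Free Fe²⁺ may therefore be far below the amount you pipette. That would matter greatly for a binding constant or a claim about which species inhibits, but you have defined the quantity as added iron in this mixture, so this chemistry is part of what you are measuring. The accompanying hydrolysis releases at most about 0.8 mM acid, lowering the pH by roughly a tenth of a unit, far too little to halve activity.

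The remaining route to a false value is optical, since ferric products absorb near the AMC excitation wavelength and could mimic inhibition. Your free AMC calibration at each dose corrects this, and the no-enzyme wells cover background drift. With the standards in the same complete mixture and read on the same schedule, any residual error should be small beside a 50% change.

Your fitted value should therefore match, within experimental error, the added dose that really halves Suc-LLVY-AMC hydrolysis under these conditions, provided the curve falls towards zero. If it plateaus higher, read off the dose at 50% of vehicle. Report it as the apparent IC50 for added FeCl2 against chymotrypsin-like activity, stating the buffer and the five-minute pre-incubation.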